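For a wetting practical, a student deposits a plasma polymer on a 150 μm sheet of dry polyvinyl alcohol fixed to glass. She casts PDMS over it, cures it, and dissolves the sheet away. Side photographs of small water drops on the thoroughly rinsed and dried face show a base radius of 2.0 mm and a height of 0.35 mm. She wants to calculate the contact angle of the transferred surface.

A drop reports on whichever surface survives casting. Skins formed on liquid PEG deeper than roughly 50 μm can be lost, probably because their wrinkles lack support. This film rested on a dry solid, so the sheet's thickness raises no such concern, and ordinary drop geometry is all she needs.

A small drop approximates a spherical cap of radius R. Its height is h = R(1 − cos θ), and its base radius is a = R sin θ. Dividing gives h/a = tan(θ/2), so θ = 2 arctan(0.35/2.0), or about 20°. She should repeat this at several spots and report the mean and spread.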